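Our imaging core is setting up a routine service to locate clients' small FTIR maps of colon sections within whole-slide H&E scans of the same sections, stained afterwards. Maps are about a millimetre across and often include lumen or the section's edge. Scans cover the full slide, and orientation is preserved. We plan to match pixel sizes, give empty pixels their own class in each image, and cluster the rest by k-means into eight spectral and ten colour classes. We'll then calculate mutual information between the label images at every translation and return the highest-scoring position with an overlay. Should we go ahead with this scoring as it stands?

Mutual information suits these images because spectral and colour classes need only predict one another, so eight classes against ten is no obstacle. Using the same section, with orientation preserved and pixel sizes matched, makes a translation search reasonable. Blank glass is also harmless in itself, since a window containing one label scores zero.

Windows containing both tissue and empty space are more troublesome. With emptiness as a class, the score rewards agreement of outlines as well as agreement within tissue. Consider a map that is half empty. Matching its outline perfectly earns one bit without any matching histology. The eight tissue classes can add at most three bits over half the area, or 1.5 bits, and will probably add far less, because infrared clusters and stain colours divide tissue differently. If they share half a bit per tissue pixel, for illustration, the interior contributes only a quarter of a bit.

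The true position earns both contributions and should win if the outlines agree. However, staining follows the FTIR measurement and can shift edges or wash out luminal material, while pale mucus can absorb infrared yet look empty in H&E. In the half-empty example, disagreement on just five percent of pixels, spread evenly between tissue and space, costs nearly 0.3 bits, more than the whole interior contribution. A whole colon section offers many similar stretches of edge and lumen, and an exhaustive search tries them all. A wrong position with a slightly cleaner outline could therefore win, and its overlay would look convincing because the edges fit.

Since clients' maps often include these boundaries, plausible but wrong placements are too real a risk to launch with this score. Empty pixels should be excluded from the joint histogram, with mutual information calculated over tissue pairs only. Candidate positions should also be required to place most of the map's tissue on stained tissue, so that small overlaps cannot win by chance.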